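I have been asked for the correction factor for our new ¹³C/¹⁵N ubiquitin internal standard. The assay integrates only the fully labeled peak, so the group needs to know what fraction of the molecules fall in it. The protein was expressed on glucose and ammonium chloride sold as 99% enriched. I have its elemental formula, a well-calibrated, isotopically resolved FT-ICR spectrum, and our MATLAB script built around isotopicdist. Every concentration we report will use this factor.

With enrichments c and n, the fraction with every carbon and nitrogen labeled is c^(carbon count) × n^(nitrogen count). Ubiquitin has nearly 400 carbons, so overestimating c by 0.1 percentage point inflates that by about half. I need both enrichments measured.

Typing new abundances into our script is tempting, but near full enrichment isotopicdist on otherwise default settings can misplace protein peaks by more than 15 ppm, far exceeding the instrument's error. The evidence is limited and the cause unconfirmed, so I will test the masses myself and trust neither a fixed offset nor a wider window.

1. I will simulate with emass, which calculates centroids directly. It combines atomic distributions successively, giving each nominal mass an abundance P = Σpq and centroid M = Σpq(m₁ + m₂)/P, where p and q are the probabilities of contributing masses m₁ and m₂.

2. At 100% labeling, the result must lie well within 1 ppm of the unlabeled monoisotopic mass plus 1.0033548 Da per carbon and 0.9970349 Da per nitrogen. At 99%, its mean must equal the sum of the abundance-weighted atomic masses. Then I will compare it with the measured peaks.

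3. I will search a grid of c and n, refining to 0.1 percentage point. With both patterns scaled to a maximum of 100, I will match within 1 ppm, give unmatched simulated peaks zero observed intensity, and minimize RMSE = √mean[(simulated − observed)²]. Looser matching lets carbon trade against nitrogen, since their shifts differ by only 6.3 mDa. If our spectrum cannot support 1 ppm, I need one enrichment measured independently.

4. I want a compact well below about 10, away from the grid edge. Extra breadth or a low-mass tail would suggest mixed labeling, and I would report a range.

Finally, I will divide the fitted abundance of the peak we integrate by the whole pattern's abundance. The reciprocal is our correction factor.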